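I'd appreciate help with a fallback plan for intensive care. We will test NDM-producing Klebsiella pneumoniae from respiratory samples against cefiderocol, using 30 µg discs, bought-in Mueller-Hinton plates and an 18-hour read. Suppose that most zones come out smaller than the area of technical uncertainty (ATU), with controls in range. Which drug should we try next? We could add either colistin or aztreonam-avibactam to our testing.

Your fallback would be triggered by a single indirect test, trusted because its result lies outside the range labelled doubtful. That label doesn't guarantee accuracy in every population. If a population is bunched near the boundary, a slight lean in the method can put many members firmly on the wrong side, even while a control far from the boundary passes.

With NDM-producing Klebsiella, the cefiderocol disc can lean towards resistance. The explanation isn't settled, but probably involves borderline MICs, the disc supplier, and how much iron the agar offers, which affects entry of the drug. Depending on your materials, a majority of those small zones could belong to susceptible isolates. You would be giving up one of very few options before learning whether it was lost.

By all means test alternatives alongside, so that treatment isn't delayed, but the next thing to try is cefiderocol again, in broth. Report zones below or within the ATU as pending. Inoculate iron-depleted, cation-adjusted Mueller-Hinton broth at 5 × 10⁵ CFU/mL, or use a validated commercial equivalent after checking EUCAST's product warnings. Incubate in air at 35 ± 1°C for 18 ± 2 hours. Call the isolate resistant only if its MIC is above 2 mg/L, or whatever limit your current table gives.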